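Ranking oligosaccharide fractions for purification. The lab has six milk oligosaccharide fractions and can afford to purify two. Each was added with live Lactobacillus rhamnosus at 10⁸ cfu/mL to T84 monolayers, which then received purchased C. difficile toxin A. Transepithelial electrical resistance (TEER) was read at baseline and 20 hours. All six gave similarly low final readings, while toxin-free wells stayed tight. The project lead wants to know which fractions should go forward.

Establish the inoculum before ranking, because synergy can vanish above 10⁷ cfu/mL and make every fraction look inactive.

1. Wash the bacteria, since MRS broth itself protects. Keep 20% MRS as a separate reference.
2. Calibrate toxin to leave about 20% of baseline TEER, giving room to see rescue.
3. Center on 10⁵ cfu/mL and test tenfold steps from 10³ to 10⁸, with and without unfractionated oligosaccharides at a concentration protecting under 10% alone. Bacteria alone can favor a much higher dose.
4. Apply treatments directly to the cells two hours before toxin, because protection appears to need contact.
5. Calculate R as final/baseline TEER. Percent protection is 100 × (R_test − R_toxin)/(R_MRS − R_toxin), with all three conditions challenged.
6. Choose the inoculum where the combination most exceeds its summed separate effects. Ignore toxin-free TEER when choosing, since overdosed monolayers can look healthy. Do not exclude acidic wells, since protective cultures can reach pH 5.
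7. Confirm that inoculum independently, because the starting value rests on limited evidence. Then rank the fractions there.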